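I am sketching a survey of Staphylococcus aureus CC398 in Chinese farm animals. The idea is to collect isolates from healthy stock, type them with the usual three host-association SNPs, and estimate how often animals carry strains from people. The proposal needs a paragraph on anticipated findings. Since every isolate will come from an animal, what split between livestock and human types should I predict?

Most people would start by predicting mainly livestock calls and counting the remainder as spillover. I should expect the reverse split. Most Chinese livestock isolates type as human, even pig MRSA, because the SNPs mark only the classic livestock branch and miss a regional clade made up mainly of animal isolates. That expectation rests on genomes available by 2019, so my survey must establish the current local proportion.

A human call will tell me only that an isolate is outside the classic clade. Counting it as spillover would suggest transmission for which I had no evidence.

What I need above all is a recombination-masked tree combining my isolates with classic references and regional animal and human genomes, methicillin-susceptible ones included. I will annotate it with host, tet(L) and the immune evasion genes scn, chp and sak. An incomplete cluster alongside tet(L) will support livestock association, and a complete cluster will fit spillover better.

I will predict many human calls in the proposal, and budget for sequencing them before assigning any source.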